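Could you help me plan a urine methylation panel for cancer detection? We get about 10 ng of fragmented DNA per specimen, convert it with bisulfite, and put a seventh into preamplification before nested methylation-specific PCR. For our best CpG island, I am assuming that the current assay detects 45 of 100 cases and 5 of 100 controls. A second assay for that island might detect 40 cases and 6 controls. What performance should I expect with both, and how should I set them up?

Expect the second assay to add many cases. Your aliquot holds only about 430 copies of each target before losses, few of them from tumor. Fragmentation separates regions and conversion separates strands, so the assays sample different molecules even when the whole island is methylated. Nesting cannot recover an absent template, and collection after a rectal exam does not eliminate dropout.

1. Begin with independence. For a and b detections among N cases, U = a + b − ab/N. Yours is 45 + 40 − 18 = 67.

2. Apply a modest discount, since both assays depend on tumor shedding. With M as the larger count, forecast M + k(U − M), taking k near 0.7. That gives about 60 cases, well above the 45 you would assume for redundant assays.

3. Do the same for controls. Independence gives 10.7 and the discounted forecast is about 9, so specificity would fall from 95% to about 91%.

4. Place short amplicons on different parts of the island, on opposite strands if practical. Run both on every specimen and call the island positive if either amplifies. Keep the stronger methylation signal, and enter the island only once in the panel score.

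5. Pilot with patient urine, because cell line DNA does not reproduce its fragmentation. From the combined count C and the pilot's own M and U, estimate k = (C − M)/(U − M). Bootstrap patients for an interval.

6. Retain the second assay if the extra cases justify the extra false positives, then recheck the panel threshold against your target specificity.

The evidence for 0.7 is thin, and your pair could be largely redundant or effectively independent. Patchy methylation, strand effects and assay error may also contribute. To test the sampling explanation, repeat one assay on a fresh aliquot and see whether it adds as many cases as the second assay does.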